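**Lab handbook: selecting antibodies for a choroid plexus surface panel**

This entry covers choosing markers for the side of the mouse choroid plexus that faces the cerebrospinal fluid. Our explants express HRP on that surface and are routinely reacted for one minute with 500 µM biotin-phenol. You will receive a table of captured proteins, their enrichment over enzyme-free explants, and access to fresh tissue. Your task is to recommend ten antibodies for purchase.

1. Image bait and biotin across the epithelium before ordering. This recipe can label matrix micrometres away most strongly, even with clean controls.
2. Reduce substrate through 50, 40, 20 and 10 µM, or quench at 15 seconds, until reproducible biotin staining matches the bait. Producing fewer radicals limits distant labelling. These values come from fly tissue, so trust your images.
3. Retitrate for every compartment and preparation, because suitable doses differ.
4. Choose antibodies only from data collected under validated conditions, or you risk buying matrix markers.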